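Anyone tracing a toxic protein through the brain would assume that finding it in the next neuron means it travelled there. I read that degenerating terminals may instead spill the vector encoding it, so the recipient makes its own. The usual harmless control never damages terminals and misses this possibility.

My other reading concerned streptozotocin. In cultured mouse islets it picks off insulin-producing cells, but only within a narrow dose range. Slightly more kills almost everything, whether directly or through islet collapse is unknown. What connects the two, I think, is that a strong dose wrecks something the interpretation assumes is intact.

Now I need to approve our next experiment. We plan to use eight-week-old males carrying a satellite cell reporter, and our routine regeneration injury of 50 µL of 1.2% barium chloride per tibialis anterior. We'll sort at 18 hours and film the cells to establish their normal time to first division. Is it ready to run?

What am I assuming is intact? The satellite cells, which sit beside the dying fibres much as other islet cells sit beside the drug's targets. Our regeneration results resemble the harmless vector control, since they never examine the condition that matters. I could end up publishing the timing of a battered minority as normal.

For this muscle the harm is established. By 18 hours, 50 µL has killed far more satellite cells than 10 µL, and division is delayed. Proliferation evens out by day four, which explains why the routine serves later endpoints.

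I'll change the protocol to 10 µL, injected lengthwise by microsyringe. Even that loses about half, so I'll budget 1,800 cells per muscle, compare Pax7-stained sections with uninjured ones, and state that my timings describe survivors.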